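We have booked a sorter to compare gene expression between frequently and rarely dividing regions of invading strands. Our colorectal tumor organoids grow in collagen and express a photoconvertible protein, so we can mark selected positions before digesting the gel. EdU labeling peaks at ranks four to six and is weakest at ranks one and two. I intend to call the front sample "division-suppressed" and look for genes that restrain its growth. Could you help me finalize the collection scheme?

Most people would draw the collection regions straight from the EdU map, but that could put your labels backward. Cells can synthesize DNA among the followers, move ahead during G2, and divide at the tip. Your front sample might then be full of cells about to divide, and its expression differences could largely reflect phase. Reports of this drift are mixed, so check your organoids before sorting.

First, map the phases separately by rank. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 in the absence of phospho-histone H3 for G2, and Ki-67 for cycling cells. A two-color FUCCI gate would lump together S and G2, the very phases you need to distinguish.

Second, calculate G2/S and M/Ki-67. These stay level when positions are fixed and phase lengths are uniform. A climb toward the front points to drift, even when some leaders are quiescent. Keep the raw mitotic fraction as your estimate of relative division rate. This step matters most for your labels.

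Third, give EdU pulses ranging from 15 to 120 minutes, with no chase. If cells advance, newly arrived, EdU-positive G2 cells will sit near the S population and older, negative ones will sit farther forward. Allow for some late S cells in the youngest group.

Fourth, measure divisions per cell-hour in movies to rule out slow mitosis at the tip. Pool about a hundred tracks, aligned backward from division, and average signed velocity relative to the advancing tip. Look for forward motion in G2 and little before it.

Fifth, test whether that motion is enough. For each phase fraction ρ, solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance behind the tip. Get diffusivity D and velocity V from the tracks, add negative velocity in G2, set transitions from phase durations, and let each mitosis yield two cells. Fit cycle entry to EdU and compare the predicted mitoses with your counts.

Finally, name the regions by their measured division rates, and compare expression within matching phases.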